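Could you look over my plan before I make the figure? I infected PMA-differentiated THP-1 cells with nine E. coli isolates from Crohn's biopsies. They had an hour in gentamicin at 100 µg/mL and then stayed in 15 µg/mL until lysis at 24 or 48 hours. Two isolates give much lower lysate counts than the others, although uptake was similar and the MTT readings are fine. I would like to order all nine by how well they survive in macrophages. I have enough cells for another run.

Spend that run measuring how many bacteria leave the cells alive. Any that emerge into gentamicin are killed, and your lysates cannot distinguish that loss from macrophage killing. MTT offers little reassurance, because scattered dying cells can eject bacteria while the well as a whole reads normally.

1. After the high dose, wash and lyse baseline wells for each isolate. Call this count L0.
2. Maintain separate wells in low-dose gentamicin for each harvest.
3. At 22 and 46 hours, wash the relevant wells at least twice and add antibiotic-free medium. Plate the final wash to detect carryover.
4. Two hours later, collect all the supernatant before any washing. Plate it, spinning it down first if bacteria are scarce, to get released CFU per well, S.
5. Lyse and plate those same wells to get L.

Before trusting S, establish that none of the nine multiplies during the collection period. Incubate macrophage-free supernatant from each and plate it at intervals, or watch for division microscopically in your assay medium. Optical density can miss the first divisions of so few bacteria. How soon released bacteria resume growth is unsettled, so shorten the period if you see multiplication, and confirm that you still detect release. Never leave the drug out overnight.

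Order the isolates by retention, L/L0, and show the release fraction, S/(S+L), and total viable recovery, (S+L)/L0, beside it. If your two low isolates release little, their counts are consistent with clearance. If they release a lot, this assay cannot label them poor survivors.

An unchanged order after adding S does not settle the matter, because everything released before the window has already died uncounted. Sample several windows before estimating cumulative loss, and use live imaging if you can to tell ejection from detachment of infected cells. Should release stay low and similar for all nine, your original figure will do.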